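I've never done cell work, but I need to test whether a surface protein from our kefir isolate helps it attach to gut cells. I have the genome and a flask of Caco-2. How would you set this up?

I'd first show that the isolate adheres, then test whether a purified version of the protein competes it off. Ask someone who does cell culture to supervise your first split and help freeze backup vials.

Grow the Caco-2 in DMEM with 10 to 20% fetal bovine serum and nonessential amino acids at 37 °C in 5% CO2, splitting at about 80% confluence. Seed 24-well plates at 100,000 cells per well and feed every two to three days for 21 days so they differentiate. Remove antibiotics at least a day before the assay.

Meanwhile, check your candidate with SignalP and InterPro. Express it with a His tag in E. coli BL21(DE3), leaving off the signal peptide and any wall anchor. Aim for 2 to 5 mg in PBS, with endotoxin removed. Test its binding to Caco-2 and your isolate separately by anti-His flow cytometry, with antibody-only controls. A protein that binds both can tether extra bacteria to the cells, hiding competition or even raising attachment. If yours does, compete with a fragment verified to bind only the cells, and run the full-length protein alongside.

Assuming your isolate is a lactic acid bacterium, wash an overnight MRS culture and add about 10 million CFU per well in 0.5 mL plain DMEM. Incubate for an hour, wash three times with warm PBS containing calcium and magnesium, and release with 0.1% Triton X-100 for ten minutes, having checked that the isolate survives this. Plate dilutions alongside the inoculum and calculate the percentage attached, often a few percent. Pipette against the wall, because monolayers peel easily.

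For competition, pretreat cells for an hour with 0, 1, 10 and 100 µg/mL protein, leaving it in when you add bacteria. Include an unrelated protein prepared the same way and wells without cells to reveal sticking to plastic. Run triplicates on three days. A dose-dependent fall with only your protein, on intact monolayers, supports a role in attachment, and a partial fall is normal because bacteria usually have several adhesins.

Deleting and restoring the gene gives stronger evidence if your isolate is transformable. If it isn't, or the protein won't purify, express the full gene in poorly adherent Lactococcus lactis and look for increased attachment.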